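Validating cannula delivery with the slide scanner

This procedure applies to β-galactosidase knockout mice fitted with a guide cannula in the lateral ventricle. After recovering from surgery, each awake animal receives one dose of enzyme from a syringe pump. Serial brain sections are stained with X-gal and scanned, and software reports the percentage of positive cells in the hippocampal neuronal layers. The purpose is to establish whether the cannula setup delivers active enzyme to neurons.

Most people would first try dosing one day and sectioning the next, since cerebrospinal fluid is replaced within hours. However, neurons accumulate visible activity much more slowly. First-day stain is largely perivascular, so a working setup can score near zero.

1. Schedule the main harvest 48 hours after the dose. This matters more than any scanner setting, because it is the earliest time at which neuronal staining is known to appear.

2. Assign additional mice to 72 to 96 hours, as insurance against slower arrival. This window is extrapolated. Earlier harvests are worthwhile only for studying route or onset.

3. Calculate the likely loss from waiting. The surviving fraction of internalized activity is 2^(−t/H), for elapsed time t and intracellular half-life H. The fibroblast value of about nine days gives 86% at two days and 73% at four. Neurons may differ, but a modest loss is preferable to missing the signal.

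4. Outline vessels and neuronal layers, including CA3, as separate regions, so that vascular color cannot inflate the count. Scan untreated knockouts to set background and wild-type sections to define the expected pattern.

5. Collect later if vessels are positive and neurons are negative. Do this before adjusting the dose or rejecting the setup, because the enzyme may still be on its way.

6. Run a Western blot on reserved tissue. Lysosomes trim the precursor by about 20 kDa, so a dominant smaller band supports lysosomal delivery, although it cannot say in which cells.

These timings have a narrow, qualitative basis and do not identify the peak. When changing enzyme, species or route, begin with a pilot covering several days.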